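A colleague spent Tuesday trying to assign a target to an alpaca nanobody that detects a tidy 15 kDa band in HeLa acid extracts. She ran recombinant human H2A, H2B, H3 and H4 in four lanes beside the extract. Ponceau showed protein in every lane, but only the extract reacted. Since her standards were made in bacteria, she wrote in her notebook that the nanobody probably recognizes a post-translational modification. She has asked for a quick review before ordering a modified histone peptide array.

The order should wait, because the extract differs from her standards in another way: its histones share a lane. A nanobody specific for the H2A–H2B dimer can give one clean band on a denaturing blot, probably because the overlapping chains reassociate once SDS is washed out. None of her purified lanes offered that surface. The evidence for this comes from a single nanobody, but she can test it on hers as follows.

1. Repeat the blot with partners combined, which is the essential change. On a 15-well gel, put ladder in lane 1, extract in 2, and H2A, H3, H2B and H4 in 3–6, so partners are never neighbors. Put H2A plus H2B in 8, H3 plus H4 in 9, and all four in 10. Lanes 13–15 take ladder, extract and all four. Fill the rest with sample buffer.

2. Use preformed complexes or equimolar mixes, holding each histone's load constant across lanes. Begin around 0.5–1 µg each and adjust to the histone staining in her reactive extract.

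3. Reuse Tuesday's running and transfer settings, since improved resolution could pull partners apart. Stain with Ponceau and cut through lane 13. Lanes 1–12 receive nanobody, while the remainder receives only detection reagents.

4. Read each mixture against its ingredients. Signal from a lone histone means that it suffices. Signal confined to a pair indicates partner dependence. Signal only from all four calls for leaving out one at a time.

5. Verify a positive pair by overlay. Blot its members separately, soak duplicate strips in the other member or buffer, wash and probe. Binding should require the added partner.

6. Cross-check by ELISA, coating serial dilutions from about 10 µg/mL of individual histones, H2A–H2B dimers, H3–H4 tetramers and nucleosomes. Include an irrelevant nanobody, and show with conventional antibodies that negative wells contain histone.

Agreement would establish a need for both partners, though one might merely fold the other. The array becomes a sensible purchase if assembled complexes are also negative.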